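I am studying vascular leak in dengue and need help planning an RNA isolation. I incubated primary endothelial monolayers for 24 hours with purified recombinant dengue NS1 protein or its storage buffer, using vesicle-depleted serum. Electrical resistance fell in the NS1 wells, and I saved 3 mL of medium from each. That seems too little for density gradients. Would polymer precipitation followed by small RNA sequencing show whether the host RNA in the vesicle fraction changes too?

The usual approach is to clarify and precipitate, and its flaw is that the polymer collects other particles along with vesicles. In flavivirus-infected cultures these include virions, which put extra RNA into just one side of the comparison. That is when you would consider adding RNase A and heating to 56°C, to break the virions and digest their contents while surviving vesicles shelter their cargo.

Your monolayers received a purified protein. With no viral genome and no infection, they cannot release dengue particles. Ordinary precipitation is therefore appropriate, and heating would only risk losing some of your scarce material.

1. Take equal volumes from the NS1 and buffer wells, and include both groups in every processing batch. Carry unused complete medium along as a background control.
2. Remove cells and debris at 3,000 × g for 15 minutes, and move the supernatant to clean tubes.
3. Mix in ExoQuick-TC, refrigerate and centrifuge according to the supplier's instructions.
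4. Aspirate the liquid carefully. Reserve a representative pellet from each group for characterization, and extract the others with a kit that retains small RNAs.
5. Examine the reserved material by electron microscopy and blot it for vesicle markers such as CD9 and CD63.
6. Make the libraries together and compare the groups using independent cultures as replicates.

Because resistance fell, check viability under the same conditions, as dying cells can shed RNA-containing debris. Use the unused-medium control to flag RNAs that may come from serum. When you write up the work, attribute changes to a vesicle-enriched fraction, since precipitation does not yield pure exosomes.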